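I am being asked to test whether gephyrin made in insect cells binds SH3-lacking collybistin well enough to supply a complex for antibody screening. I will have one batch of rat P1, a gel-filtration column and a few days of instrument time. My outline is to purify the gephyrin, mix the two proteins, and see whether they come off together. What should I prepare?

I shouldn't stake this batch on its trimer peak. With gephyrin from E. coli, trimers give no detectable complex in plain buffer, while higher oligomers do. Folch brain lipids rescue those trimers, and higher oligomers plus lipid yield most. Whether insect-cell protein follows suit remains unknown, so I need to check directly.

I will keep any species near 1.2 MDa apart from the trimers near 315 kDa. For each pool, I will combine 1.5 nmol with 1.5 nmol of collybistin in 90 µL, with or without 1.5 nmol of Folch fraction I in dodecyl maltoside micelles. Samples get 30 minutes on ice, then Superose 6 at 4°C, with 0.01% detergent in the buffer for lipid runs.

Each protein also runs alone in both conditions, as Folch shifts collybistin, and all void fractions go on a gel. A comparable void peak from one protein means tackling aggregation first.

If these trimers assemble unaided, I will use them. If only higher oligomers or lipid bring both proteins into the void, I will prepare the complex that way.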